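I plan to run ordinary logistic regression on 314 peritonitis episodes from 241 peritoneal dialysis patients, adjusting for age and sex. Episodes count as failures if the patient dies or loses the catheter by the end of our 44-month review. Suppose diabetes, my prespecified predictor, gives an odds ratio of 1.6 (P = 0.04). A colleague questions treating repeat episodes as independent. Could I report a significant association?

With only 1.3 episodes per patient, clustering might seem minor, but your outcome belongs to the patient. Someone who eventually dies or loses the catheter has every preceding episode counted as a failure, with the same diabetes status. The 73 extra episodes are therefore essentially duplicates, and they overweight patients with recurrent peritonitis.

Even if the repeats are spread as thinly as possible, the variance should be roughly 1.5 times your estimate. That moves P to about 0.09, with a confidence interval of roughly 0.9 to 2.8.

Reanalyse with one record per patient, preferably as time from first episode to failure. You should not report a significant association from the planned model.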